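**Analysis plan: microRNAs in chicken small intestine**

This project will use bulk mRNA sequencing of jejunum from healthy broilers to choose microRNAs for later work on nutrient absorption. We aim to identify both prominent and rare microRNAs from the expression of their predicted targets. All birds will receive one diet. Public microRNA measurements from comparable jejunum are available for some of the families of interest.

**Rationale.** On mouse tissue microarrays, lowered targets mark more abundant microRNAs on average, except in heart, whereas raised targets do not mark detectably scarcer ones than unshifted targets. Neither finding is established for chickens or sequencing, but if they carry over, reading high targets as rarity would misdirect our follow-up.

**Grouping.** We will take conserved TargetScan predictions for seed families with more than 50 expressed targets. Each family's log target expression will be compared with that of all expressed predicted targets. One-sided rank sum tests in each direction, at p < 0.1, will define lowered, raised and unshifted groups.

**Calibration.** Using the public microRNA measurements, we will estimate two differences in log abundance, each with a confidence interval: lowered minus unshifted, and raised minus unshifted.

**Decision.** If the lowered group is more abundant and the raised group shows no difference, we will select from lowered targets alone. If the raised group is reproducibly scarcer, we will treat membership as a hint of rarity. If neither differs, or the intervals are wide, we will select by RT-PCR. In every case, finalists will be measured directly before absorption experiments begin.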